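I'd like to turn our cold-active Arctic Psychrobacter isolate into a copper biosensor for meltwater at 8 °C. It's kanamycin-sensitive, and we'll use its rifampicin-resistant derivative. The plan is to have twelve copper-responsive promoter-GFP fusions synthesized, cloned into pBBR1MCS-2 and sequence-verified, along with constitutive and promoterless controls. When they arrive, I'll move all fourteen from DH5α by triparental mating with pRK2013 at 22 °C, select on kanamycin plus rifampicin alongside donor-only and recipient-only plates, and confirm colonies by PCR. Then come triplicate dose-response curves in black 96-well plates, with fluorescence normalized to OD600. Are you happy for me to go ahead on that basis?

Rifampicin should remove the E. coli donor and helper, kanamycin should remove unmodified recipients, and the single-parent plates and PCR cover spontaneous resistance. Mating at 22 °C is a sensible compromise for a genus whose members mostly tolerate room temperature. The selection itself gives me little concern.

How could fourteen correct constructs and clean control plates still yield nothing? Every construct depends on the same backbone working in an isolate that, as described, has never carried it. The pBBR1 replicon has a broad host range, but that does not guarantee maintenance in a particular environmental Psychrobacter, a genus in which it has worked for some labs and failed for others. Restriction systems or poor expression of the resistance marker could also prevent recovery. Empty parental plates say nothing about these risks, and the constitutive control arrives only after the whole order has been paid for.

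Would the cold defeat the reporter? GFP generally folds well at low temperature, although its chromophore matures more slowly. That is more likely to lengthen the incubation than abolish the signal, and your constitutive control will show it. The same control will reveal copper toxicity or quenching, while the promoterless one measures background. Some promoters may be silent in this host, but screening twelve is already a reasonable answer to that.

So the weakness is the order of work. The one component whose failure would mean recloning everything is tested last, although the empty vector can be tested now for a few plates and a week or two.

Hold the synthesis order until you have mated empty pBBR1MCS-2 into the rifampicin-resistant derivative using your exact protocol. Restreak several colonies selectively at 8 °C and recover intact plasmid from them. If that succeeds, order all fourteen and continue as planned. If it fails while the same donor and helper transfer the plasmid to an E. coli recipient, try an RSF1010 derivative or a shuttle vector with a native Psychrobacter replicon, and have the fusions built in whichever one establishes.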